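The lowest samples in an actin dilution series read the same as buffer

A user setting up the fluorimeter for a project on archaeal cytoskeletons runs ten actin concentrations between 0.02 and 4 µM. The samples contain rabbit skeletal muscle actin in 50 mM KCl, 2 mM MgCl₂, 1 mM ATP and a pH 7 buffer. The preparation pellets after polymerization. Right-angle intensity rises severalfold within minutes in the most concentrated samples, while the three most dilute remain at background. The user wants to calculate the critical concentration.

This pattern is expected, and the standard analysis applies. Flat readings can mislead with a haloarchaeal actin in molar KCl, which may pellet without scattering detectably until a crowder such as PEG 8000 is added. These tubes hold conventional muscle actin in ordinary salt, and the concentrated ones already scatter well. The dilute samples are most likely at or below the critical concentration, which is on the order of a tenth of a micromolar for this protein. Proceed without PEG, which could bundle the filaments and change the value being measured.

1. Confirm the concentration of the monomer stock, since any error there carries directly into the answer.
2. Keep the low samples in the series. They define the baseline, so add more if there are too few on either side of the bend.
3. Let every tube reach steady state at one temperature. Dilute actin nucleates slowly, so allow several hours, or prepare the series by diluting preformed filaments and letting them equilibrate.
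4. Read each sample at 90° with the same wavelength, slits and detector gain. Use a clean cuvette and avoid bubbles, which scatter strongly.
5. Read a few tubes near the bend again later. If they have changed, extend the incubation and repeat the measurements.
6. Subtract a buffer blank and fit I = b + m·max(0, C − Cc). In this expression, I is corrected intensity, C is total actin, b is the baseline, m is the slope above the bend, and Cc is the critical concentration.
7. Inspect the fit. The upper points should follow a straight line, and isolated high readings should be checked for dust.

Report Cc with its uncertainty, buffer and temperature. For an independent check, centrifuge a matching series and take the x-intercept of pelleted actin plotted against total actin.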